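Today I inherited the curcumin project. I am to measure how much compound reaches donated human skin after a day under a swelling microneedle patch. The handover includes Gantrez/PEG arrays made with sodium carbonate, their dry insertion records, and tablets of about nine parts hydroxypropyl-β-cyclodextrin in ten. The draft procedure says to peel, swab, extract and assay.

Before trusting an extract, I need to know what stayed in the tissue. So much cyclodextrin can make this gel lose its tips, however well it inserts dry. I could end up counting curcumin in stranded polymer as delivered. Support for the effect is slim and comes from pig skin, so I need to check it here.

I'll prepare a likelier survivor alongside it, using 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, cast, dried and heated for three hours at 130 °C. Both gels will spend 24 hours in skin under either our tablet or one with glucose in place of cyclodextrin.

The microscope has to come before the swab. I'll match any plugs in the pores to stumps on the array, then score each replicate as 100 × needles missing tips / needles originally present. Damage with cyclodextrin alone means switching gels, while damage with glucose too sends me back to curing, swelling or peeling. I'll compare delivery only for combinations that stay whole.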